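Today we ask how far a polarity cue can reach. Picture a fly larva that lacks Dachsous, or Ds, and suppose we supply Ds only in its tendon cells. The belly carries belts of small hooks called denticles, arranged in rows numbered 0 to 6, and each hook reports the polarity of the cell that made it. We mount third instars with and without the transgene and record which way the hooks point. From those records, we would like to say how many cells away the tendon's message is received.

You will be tempted to find the farthest row that differs and call that the range. But distant rows can shift even in larvae without Fat, or Ft, the partner that Ds must bind. No Ds–Ft bridge can form in those animals, so a shift alone cannot prove that the signal arrived. A reach of one cell can pass for two.

The remedy is to drive the same transgene in ft− larvae and count only what exceeds the shift you see there. You need four genotypes on matched backgrounds: ds− with driver and UAS-ds, ds− with driver alone, ft− with driver and UAS-ds, and ft− with driver alone. Keep that last group, because the two mutants already differ, particularly in rows 2 to 4. If you must economise, drop the wild-type positive control.

Next, assign distances. Rows 1, 2, 4 and 5 touch tendons. Rows 0 and 6 are two cells away, and row 3 is ambiguous because it sits between two sources. Confirm contacts from cell outlines, since tendon rows have gaps and mutant rows wander.

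Score blind. For each row of each larva, subtract posterior-pointing from anterior-pointing denticles and divide by all denticles, sideways ones included. Begin with at least five larvae per genotype, and let their variance tell you how many more you need.

Now calculate, with a confidence interval across larvae:

Specific effect = (ds− with transgene − ds− baseline) − (ft− with transgene − ft− baseline).

The range is the greatest distance showing a specific turn toward the tendon, provided the cells in between also respond.

Finally, verify that adjacent rows in the ft− control are not clearly repolarised, and ask whether row 0 follows row 1 and row 6 follows row 5. Changes that ignore the neighbour argue against relay.

Expect only immediate neighbours to respond, although the evidence is too thin to exclude weak relay. Remember also that we have assumed similar nonspecific effects in both mutants.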